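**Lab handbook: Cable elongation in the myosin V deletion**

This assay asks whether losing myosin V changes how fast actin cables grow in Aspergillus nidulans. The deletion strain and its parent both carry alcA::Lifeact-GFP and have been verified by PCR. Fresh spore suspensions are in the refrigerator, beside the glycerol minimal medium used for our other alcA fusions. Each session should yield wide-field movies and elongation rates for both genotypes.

1. Leave the glycerol medium aside. It permits enough Lifeact expression to slow cables roughly sixfold, which could mask a mutant's effect.
2. Prepare minimal medium with 2% threonine and 0.01% glucose. The sugar restrains induction, giving less Lifeact than glycerol and nearly normal, visible cables.
3. Grow equal inocula overnight at 28°C and film in that medium, so expression stays comparable.
4. Confirm that parental cables gain about 0.4–0.6 µm per second, because the recipe is only lightly validated. Rates near 0.1 suggest excess Lifeact, so repeat both strains with slightly more glucose.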